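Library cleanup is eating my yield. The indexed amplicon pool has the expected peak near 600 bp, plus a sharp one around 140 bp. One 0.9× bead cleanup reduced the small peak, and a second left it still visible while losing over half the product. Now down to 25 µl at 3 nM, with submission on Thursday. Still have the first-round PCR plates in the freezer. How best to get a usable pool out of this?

I'd re-index from the frozen plates and gel-purify the new pool, which takes about a day. The 140 bp peak is almost certainly adapter or primer dimer, and your remaining 30 ng or so is too little for another cleanup. Keep it as a backup.

1. Run a few first-round products on a gel. If they contain a small band, it is probably being indexed too. Clean them with 0.8× beads before indexing.
2. Index for about eight cycles, then pool evenly, aiming for at least 500 ng to allow for losses.
3. Run half on 1.5 to 2% agarose, cut out the 600 bp band under blue light, column-purify and elute in 20 to 25 µl.
4. Check the trace and quantify by Qubit or qPCR. Aim for under about 0.5 to 1% dimer by molarity, since it clusters preferentially.

If the new pool has only a trace of dimer, one 0.7× bead cleanup can replace the gel. Use fresh 80% ethanol and elute before the pellet cracks, as overdrying costs yield.

Send the facility your current trace today and ask for their minimum input and dimer limit. They may accept it as it stands, or as a fallback with some reads lost to dimer.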